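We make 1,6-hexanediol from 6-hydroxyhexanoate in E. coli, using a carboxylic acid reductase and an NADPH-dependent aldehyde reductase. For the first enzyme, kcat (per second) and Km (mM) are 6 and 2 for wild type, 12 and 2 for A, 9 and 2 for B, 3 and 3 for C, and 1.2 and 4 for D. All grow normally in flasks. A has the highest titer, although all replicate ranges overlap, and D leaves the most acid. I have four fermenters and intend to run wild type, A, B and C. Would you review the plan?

Flat flask titers across such different enzymes often arise because flux is low and something else limits production. A fermenter can push much more material through the pathway. If aldehyde then forms faster than it is reduced, it harms cells or is oxidized back to acid, wasting ATP and NADPH. Residual acid can therefore reflect excessive activity as well as insufficient activity. I would replace B with D.

1. Treat the flasks as a pass-or-fail test. All four variants pass, because growth is normal and titers are comparable to wild type. D's extra acid does not disqualify it.
2. Work out v = kcat × S/(Km + S). Taking 0.5 to 10 mM as a working range, A has twice the wild-type rate, B has 1.5 times, C has about 0.4 times, and D has 0.11 to 0.17 times. Intracellular S is uncertain, but kcat/Km gives the same order.
3. Run wild type, A, C and D. A is the nominal best producer, D is the slowest survivor, and C bridges the large fold gap between D and wild type. B adds little. Including D matters most, because it maintains flask titer with a tenth of the efficiency and is the least likely to swamp the next enzyme.
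4. Take time courses of diol, acid and cell density, adding aldehyde if you have an assay. If lower activity brings denser cultures and fuller conversion, suspect overload and test it by reducing wild-type expression.
5. Confirm the best strain in repeat batches and in fed-batch before combining mutations. Should production stall during feeding, look at the aldehyde reductase and its cofactor. An NADH-using replacement is worth testing, whereas more of the present enzyme or added NADPH regeneration may not help.

D may well lose. The evidence for slow variants is sparse, and the aldehyde explanation is largely inferred, so let your runs decide.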